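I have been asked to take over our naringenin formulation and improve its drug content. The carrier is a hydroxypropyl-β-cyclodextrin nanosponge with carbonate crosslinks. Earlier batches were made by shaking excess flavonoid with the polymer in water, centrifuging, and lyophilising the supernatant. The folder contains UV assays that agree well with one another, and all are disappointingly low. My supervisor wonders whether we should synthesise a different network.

Low figures like these can arise when most of the flavonoid sits in the flask as crystals, unable to enter the polymer, and the centrifuge then removes loaded particles too. They need not reflect the network's capacity. Ethanol loosens cavity binding but dissolves so much more drug that an ethanol soak with filtration might lift loading by an order of magnitude.

Before any synthesis, I'll check that our polymer stays a filterable powder in absolute ethanol. Then I'll dissolve naringenin completely at 10 mg/mL, add carrier at 5 mg/mL, and stir in a foil-wrapped flask for 48 hours at room temperature. The filtered solid gets three days of drying at 25 °C before extraction and UV assay. I'll express loading as 100 × drug mass / carrier mass.

The benefit isn't established across flavonoids, so I need water and 50% ethanol controls with matching recovery. I'll also compare microscopy, infrared, solid-state NMR and release with a simple blend of equal composition, since a surface crust would inflate the assay.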